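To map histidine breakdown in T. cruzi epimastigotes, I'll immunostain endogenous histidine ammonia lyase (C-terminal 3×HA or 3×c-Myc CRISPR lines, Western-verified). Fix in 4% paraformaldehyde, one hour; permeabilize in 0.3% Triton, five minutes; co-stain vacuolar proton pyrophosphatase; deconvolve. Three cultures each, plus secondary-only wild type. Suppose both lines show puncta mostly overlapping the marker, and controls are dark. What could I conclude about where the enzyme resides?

The conclusion would be that histidine ammonia lyase resides mainly in acidocalcisomes in epimastigotes, since vacuolar proton pyrophosphatase is the standard marker for those organelles.

Tagging at the endogenous locus makes an overexpression artefact unlikely, and the Westerns show that the epitopes are on a protein of the expected size. Dark controls exclude autofluorescence and secondary antibody binding as sources of the puncta. Two different anti-tag antibodies giving the same pattern argue against primary antibody cross-reactivity, and three cultures per line establish that the pattern is reproducible.

Could the tag have put the enzyme there? Both lines are modified at the C terminus, so their agreement alone would not exclude a blocked targeting signal. However, blocking a signal generally makes a protein fail to reach its destination. Masking a C-terminal glycosomal import signal, for instance, would leave the enzyme diffuse in the cytosol, while misfolding would give degradation or aggregates unrelated to the marker. To create this result falsely, two short tags of unrelated sequence would each have to send most of the enzyme to the same specific organelle where it does not normally go. That is too unlikely to alter the assignment.

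Incomplete overlap is to be expected, because individual organelles differ in their content of each protein, and some pyrophosphatase also lies elsewhere, including the contractile vacuole. Overlap should be quantified per cell in the deconvolved stacks and summarized by culture for each line. At a lateral resolution of roughly 200 nm, about the size of an acidocalcisome, the images identify the organelle without distinguishing its lumen from its surface.

On the pathway map, the enzyme for the first step, conversion of histidine to urocanate and ammonia, can be placed at the acidocalcisome.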